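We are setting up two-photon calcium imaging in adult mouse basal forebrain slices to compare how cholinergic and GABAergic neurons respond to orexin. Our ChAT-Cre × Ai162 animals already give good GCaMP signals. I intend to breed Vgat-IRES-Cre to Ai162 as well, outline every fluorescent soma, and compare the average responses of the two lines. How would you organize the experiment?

Change the Vgat arm to a Cre-dependent GCaMP virus delivered in adulthood. Breeding in a reporter captures Cre activity from development onward, and with Vgat-IRES-Cre this can include well over half of the region's cholinergic neurons. Your two averages could then contain the same cell type. Adult injection marks only a few percent of cholinergic cells.

Start from the recipe used for patching, which is about 30 nl of AAV at eight weeks of age and slices four weeks later. Pilot the coordinates and coverage, and confirm that injected Cre-negative littermates stay dark.

Your ChAT animals are probably sound, since cross and virus both usually label cholinergic cells almost exclusively here. You might still inject both drivers so that the indicator and its delivery match.

Specificity is not consistent across labs, reporters or mice, so immunostain for ChAT whichever route you take. In the imaged region, double-labeled cells divided by all GCaMP cells should reach 0.95 for the cholinergic arm. Drop animals with plainly ectopic label. For the GABAergic arm, look for minimal ChAT overlap and confirm Vgat by in situ hybridization.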